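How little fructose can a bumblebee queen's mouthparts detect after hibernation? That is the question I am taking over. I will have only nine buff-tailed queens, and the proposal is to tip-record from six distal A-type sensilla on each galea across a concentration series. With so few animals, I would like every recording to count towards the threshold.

I need to see what water alone does before I commit to all six. In commercial workers, galeal sensilla 4–6 fire more to water than 1–3, and sorting does not in practice distinguish those spikes from the main sugar neuron's. Queens are another caste, so I cannot assume either that pattern or equal positions.

Subtracting a blank is tempting with nine animals, but it needs a steady background, and some sugars shut down the workers' water firing.

I will therefore put demineralised water on every position in three queens. Six similarly quiet positions would all stay in, while an uneven result would leave me using only the quiet ones.

In every queen, the retained hairs will get water and 10, 100 and 1,000 mM fructose, in 2 s contacts at least 3 min apart. I will count spikes 0.1–1.1 s after the artefact, fit a mixed model with queen as a random effect, and report the lowest concentration that exceeds water at post hoc p<0.05.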